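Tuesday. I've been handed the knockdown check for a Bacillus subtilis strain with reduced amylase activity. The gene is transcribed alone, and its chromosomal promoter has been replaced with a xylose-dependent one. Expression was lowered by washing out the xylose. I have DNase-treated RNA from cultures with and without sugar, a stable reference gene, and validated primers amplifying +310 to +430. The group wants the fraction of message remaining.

Does it matter that these primers sit well into the gene? It could if an antisense RNA were pairing with the start of the message. In that case, the paired site can be lost while downstream RNA lingers, and I would put one primer inside the targeted region and one beyond it. Findings on that effect are mixed, so I would check it by comparing the two positions.

Here, though, expression is controlled by the replacement promoter. Removing xylose reduces how often transcription starts, which lowers production of the whole message. There is no introduced antisense to cause local cleavage or supply a competing template. The existing primers are appropriate.

I'll make random-primed cDNA and run the target and reference assays, with the usual no-template and no-reverse-transcriptase controls. For each culture I'll subtract reference Ct from target Ct. Then I'll subtract the with-xylose value from the without-xylose value to get ΔΔCt, and report 2^(−ΔΔCt) with the spread across biological replicates. I don't need to order anything.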